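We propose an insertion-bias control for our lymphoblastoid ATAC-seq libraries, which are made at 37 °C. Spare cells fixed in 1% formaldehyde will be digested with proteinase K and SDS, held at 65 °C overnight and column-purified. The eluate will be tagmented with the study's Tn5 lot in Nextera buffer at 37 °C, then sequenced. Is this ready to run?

Detergent carried into the reaction could inactivate Tn5, but the column removes it.

The other thing that caught my eye was a standard temperature applied to specially treated material. Where treatment shifts a sample's working range, the default can conceal real signal, much as a DNA-strand sensor can fall silent at one temperature while still binding its target. In ATAC-seq, fixed nuclei lose out at 37 °C: their transcription start site enrichment is about 1.5-fold higher at 55 °C, although native nuclei do worse there.

That requires crosslinked chromatin to be present when the enzyme acts. Here the crosslinks are reversed and the proteins removed beforehand, so Tn5 meets bare DNA, with no open or closed promoters to distinguish. The control only has to record the enzyme's sequence preferences under the study's conditions. I recommend running it as written, at 37 °C.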